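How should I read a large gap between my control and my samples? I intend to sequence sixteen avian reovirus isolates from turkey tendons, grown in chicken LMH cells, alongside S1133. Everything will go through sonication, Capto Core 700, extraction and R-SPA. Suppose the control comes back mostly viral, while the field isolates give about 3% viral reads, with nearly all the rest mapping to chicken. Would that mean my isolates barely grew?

Add host rRNA depletion before reverse transcription, and rerun a few isolates before blaming their growth. Resin plus R-SPA can leave field isolates with just a few percent viral reads, because host nucleic acid gets through and crowds them out. It is probably too large for the beads to trap, though overloading is also possible. S1133 can yield far more, so its success shows only that your reagents work.

Anneal DNA probes against chicken ribosomal and mitochondrial RNA to the extracted RNA. Digest with RNase H, then DNase I, for 30 minutes each at 37 °C, and finish with 2.2X beads. Keep the last two steps, as they may account for part of the benefit. Sonicated LMH lysates usually come out more than half viral, although isolates that aren't plaque-purified can still do poorly.

Use that rerun to size your pool, starting at 200× mean depth with a goal of 30× per segment. Check host-filtered de novo assemblies for ten segments totaling about 23.5 kb. Treat the 3% as host carryover, and don't discard any isolate on that figure alone.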